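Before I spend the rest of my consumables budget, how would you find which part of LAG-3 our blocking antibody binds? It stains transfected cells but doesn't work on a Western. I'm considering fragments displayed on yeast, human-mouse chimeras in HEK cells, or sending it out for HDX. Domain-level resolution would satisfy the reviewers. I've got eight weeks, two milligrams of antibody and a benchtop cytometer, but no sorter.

I'd make human-mouse chimeras in HEK cells. You already know that transfected cells stain, no sorting is needed, and the failed Western suggests a conformational epitope that chimeras should preserve.

First check that the antibody doesn't bind mouse LAG-3, and order the DNA in parallel. Replace each of the four human Ig domains with its mouse counterpart, joining at domain boundaries, and make the reciprocal swaps too, since gaining binding is stronger evidence than losing it. Many blockers bind D1, so include a swap of its extra loop. Give everything the same extracellular tag, such as N-terminal FLAG, and confirm that tagged human LAG-3 still stains.

Stain 48 hours after transfection with about 5 micrograms per mL of antibody, alongside human, mouse and mock controls. Compare binding at matched tag intensity so that poor expression doesn't masquerade as a lost epitope. Allow three weeks for constructs and two for staining and repeats. You'll use well under 200 micrograms.

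If the antibody recognizes mouse LAG-3, use domain deletions or swaps with CD4. HDX is the fallback for ambiguous results or finer mapping, but needs purified antigen and can have gaps around glycans, so ask about lead times now. I'd skip yeast, where a negative fragment may simply be misfolded.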